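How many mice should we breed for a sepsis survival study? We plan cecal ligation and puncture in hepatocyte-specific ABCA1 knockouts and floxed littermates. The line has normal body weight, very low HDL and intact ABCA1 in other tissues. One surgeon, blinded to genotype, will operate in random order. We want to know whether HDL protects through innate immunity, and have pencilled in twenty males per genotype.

Surgical bias is the customary worry, but your blinding and randomisation deal with it.

The number depends more on the fact that your liver mutation reduces deliveries to every other organ. Distant tissues can lose function with their own genes intact, and survival adds all those losses together.

Mouse adrenals rely on HDL for their cholesterol stores. In liver SR-BI overexpressers, the glands can be almost empty at rest and respond weakly to sepsis while scarcely expressing the transgene. Your route to low HDL may not do this, but if it does, you would credit immunity with protection that comes from corticosterone.

Settle that first with adrenal Oil Red O staining, using about five mice per group at baseline and 24 hours, and septic corticosterone in about eight per genotype. Meanwhile, budget for four survival groups, so that knockouts and littermates each have steroid replacement and vehicle arms. Around 17 per arm, or roughly 70 mice, can reveal a large rescue, while a genotype-by-treatment interaction needs more. Base the power calculation on steroid versus vehicle within a genotype, because the gap between genotypes can also disappear when steroids harm the littermates.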